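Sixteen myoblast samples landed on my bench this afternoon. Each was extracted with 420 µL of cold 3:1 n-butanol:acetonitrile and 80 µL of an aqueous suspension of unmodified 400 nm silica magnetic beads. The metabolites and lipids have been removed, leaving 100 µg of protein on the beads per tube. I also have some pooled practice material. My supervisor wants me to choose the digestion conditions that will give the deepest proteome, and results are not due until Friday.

I will digest with heat-stable rapid trypsin at 60 °C, however much time I have. On these aggregates, I expect around 25–30% more proteins than from regular trypsin left overnight at room temperature. Perhaps heat makes the aggregates accessible, though that remains a guess.

Each tube needs 100 µL of rapid digestion buffer, including 5 mM TCEP and 20 mM chloroacetamide, plus 10 µg of the enzyme. It then spends 40 minutes in the heated shaker at 1,000 rpm. If stock is low, 4 µg for 60 minutes sacrifices little, and I see no reason to go on to 90. Afterward I will pull the beads aside, transfer the liquid, add 50 µL of 2.5% trifluoroacetic acid and desalt.

Because this has not been widely validated, the practice material goes first, with four equal portions for each approach. I will judge by proteins and peptides identified, sequence coverage and quantitative scatter. Overnight digestion may well win on missed cleavages, but that must not sway me. Whatever remains stuck to the silica is absent from that score.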